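When you purify RNA from C. elegans, heating the worms in detergent and proteinase K lysis buffer (65 °C for 10 minutes, then 85 °C for 1 minute) before shearing gives degraded RNA. In pooled worms, expect an RNA Quality Number (RQN) of about 5 out of 10. Bead-milling undigested worms chilled in RNAlater gives about as much RNA, essentially intact. A concentration reading therefore hides the damage, which matters for work such as full-length cDNA sequencing.

The shearing device is not responsible, and digested worms give degraded RNA with either a bead mill or a shredder column. The digestion buffer is a possible cause, but so are heating RNA with magnesium and going without RNAlater's protection. The following procedure avoids all three and gives an RQN of about 10 in pools, so keep the RNAlater and chilling as well as the milling.

1. Transfer worms in 30 µL of RNAlater to a 2 mL tube precooled on dry ice and containing one 5 mm stainless steel bead.
2. Hold for 15 minutes on dry ice, then 2 minutes at room temperature.
3. Add 600 µL of RLT buffer and mill in a TissueLyser LT for 4 minutes at 50 Hz.
4. Spin for 3 minutes at 16,873 × g and mix the supernatant with one volume of 70% ethanol.
5. Purify on an RNeasy Mini column, eluting in 30 µL of water.

For individuals, one way to get usable sequencing libraries is the same procedure with one worm in 10 µL of RNAlater. A single worm gives too little RNA for routine integrity measurements, so practice on triplicate pools of about 30, measuring yield and aiming for an RQN of at least 8. Then process a control pool alongside your individuals and check each worm's cDNA size profile.

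Detergent and proteinase K lysis remains right for PCR genotyping and other DNA-only assays. Followed by shearing and column purification, it is also adequate when only total RNA yield matters. Whether gentler digestion or other nematode species show the same damage is not established. In those cases, split one culture into pools, extract by your usual method and by this one, and switch if only this one reaches an RQN of 8. If both score poorly, look first for RNase contamination or handling delays.

Whenever you need intact purified RNA from C. elegans, skip the heated digestion, chill the worms in RNAlater on dry ice, and bead-mill them in RLT.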